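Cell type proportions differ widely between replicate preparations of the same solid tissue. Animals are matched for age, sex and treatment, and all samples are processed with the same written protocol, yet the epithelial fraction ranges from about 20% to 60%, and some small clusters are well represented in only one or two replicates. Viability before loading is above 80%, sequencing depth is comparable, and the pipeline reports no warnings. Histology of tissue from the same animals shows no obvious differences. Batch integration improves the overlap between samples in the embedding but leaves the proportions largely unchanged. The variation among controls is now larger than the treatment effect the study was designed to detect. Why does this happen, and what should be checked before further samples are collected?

Variable cell recovery during dissociation is the likeliest cause, given the consistent histology. Viability describes only the cells that were recovered, and integration cannot restore missing ones. Check these in order:

1. Digestion may differ despite the written protocol. Underdigestion leaves epithelium on the strainer, while overdigestion destroys it. Examine the residue, and standardize tissue mass per volume, mincing, enzyme lot, temperature, time and pipetting.
2. Dissection may sample different regions, especially where small clusters come and go. Use fixed landmarks, or mince the whole tissue before subsampling.
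3. Handling may lose cells selectively. Match waiting times, spins and cleanup, and resuspend immediately before loading.
4. Filtering may remove epithelium unevenly. Compare proportions before and after mitochondrial cutoffs, and set thresholds by cell type if needed.

First plot epithelial fraction against operator, date, processing order and yield per milligram. Then split one minced tissue into three independent digests and measure EpCAM-positive cells by flow cytometry. Disagreement implicates processing, while agreement points toward sampling or day effects.

Once recovery is stable, process controls and treated animals together in randomized order, and recalculate sample size with animals as the replicates. If it stays variable, try nuclei from frozen tissue, or measure abundance in stained sections and use sequencing for expression within cell types.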